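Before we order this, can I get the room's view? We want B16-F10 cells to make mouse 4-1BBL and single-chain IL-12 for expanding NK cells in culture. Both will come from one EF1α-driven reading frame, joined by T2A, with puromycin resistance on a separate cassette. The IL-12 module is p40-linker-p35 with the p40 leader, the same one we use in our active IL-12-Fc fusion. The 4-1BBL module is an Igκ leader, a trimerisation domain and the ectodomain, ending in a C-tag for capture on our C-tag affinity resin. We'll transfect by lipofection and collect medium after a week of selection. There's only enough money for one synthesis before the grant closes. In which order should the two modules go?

Let's follow what T2A leaves on each product. The upstream protein keeps most of the peptide as a tail, while the downstream protein starts with an extra proline. So we need to know which module can tolerate an addition at its C terminus.

The C-tag resin recognises its tag at the very end of a protein, including the free carboxyl group. With 4-1BBL first, the T2A remnant would cover that end, and you could have well-secreted ligand that runs straight through the column. A furin site would not reliably rescue it, because leftover residues would still need precise trimming.

With IL-12 first, the tail lands on p35. Your module is already active as an Fc fusion, which, assuming the usual attachment after p35, is good reason to expect it to tolerate a short peptide. The proline then lands on the Igκ leader, which should still work and is removed during secretion. Each module has its own leader, so neither depends on the other for export.

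Would second position make too little ligand? Downstream expression can fall, but a moderate shortfall can be made up by collecting more medium, whereas extra volume cannot repair a blocked tag. More IL-12 is not always better either, since NK stimulation saturates and prolonged high exposure can hinder expansion. Capturing the ligand lets you adjust those doses separately. A much shorter selection would leave untransfected cells, and a longer one could favour resistant low producers, but a week is reasonable and does not affect the order.

Put IL-12 first, with its p40 leader and no stop codon, then T2A, then the Igκ leader, trimerisation domain and 4-1BBL ectodomain, with the stop codon immediately after the C-tag. Blot the first resin eluate for p40 under reducing conditions, because any unskipped fusion would also carry the tag and bring IL-12 into your ligand preparation. I am very sure of this order, although the yield remains to be seen.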